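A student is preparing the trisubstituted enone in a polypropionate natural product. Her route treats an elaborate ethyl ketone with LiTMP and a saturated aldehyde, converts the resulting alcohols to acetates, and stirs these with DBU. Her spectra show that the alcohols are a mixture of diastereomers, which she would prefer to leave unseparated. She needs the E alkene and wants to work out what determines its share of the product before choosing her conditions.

The usual argument says that E1cB elimination erases the adducts' stereochemistry, so any enolization will do. Its flaw is assuming that all diastereomers eliminate alike.

Let diastereomer i supply a fraction xᵢ of the enone and give E with probability pᵢ. Without subsequent equilibration, the E fraction is Σxᵢpᵢ. This is independent of the mixture only if all pᵢ are equal. Otherwise, anything that changes enolate geometry or aggregation can shift xᵢ and hence the alkene ratio.

This model is unproven, but it would explain why complex ketones enolized above −30 °C can give roughly 3:1 E/Z despite recooling, while colder enolization strongly favours E.

She should therefore control the mixture as it forms. She should stir the ketone with 2 equivalents of LiTMP in THF at −78 °C for 30 minutes, warm only to an internal −50 °C for 20 minutes, and recool to −78 °C before adding 1.5 equivalents of aldehyde. The adducts can then be pooled, acetylated and eliminated. Since precedent is narrow, she should check a small batch by integrating the crude enone's β-vinyl signals.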